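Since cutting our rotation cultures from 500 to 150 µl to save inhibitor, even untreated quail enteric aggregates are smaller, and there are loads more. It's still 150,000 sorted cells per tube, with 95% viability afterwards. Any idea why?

My best bet is the higher cell concentration. Keeping 150,000 cells while cutting the volume took you from 300,000 to 1 million per ml, and above roughly 500,000 per ml these cells tend to make smaller, far more numerous aggregates. The reason isn't certain, but crowded cells may start many clusters at once, using up the single cells, and then fuse poorly as each cluster develops a less adhesive coat of crest cells. With 95% viability and untreated cultures affected too, toxicity is unlikely.

Try 45,000 cells in 150 µl, which restores the original concentration and saves cells as well as inhibitor.

A less likely possibility is that the liquid moves differently. In the same tube, 150 µl may swirl with different shear or sit in the bottom and barely mix. Watch tubes containing each volume on the rotator to see if there's an obvious difference.

To separate the two, split one sort into 150,000 cells in 500 µl, 150,000 in 150 µl and 45,000 in 150 µl, in duplicate if yield allows. Keep the tubes, speed and timing identical, and measure about 50 aggregates per condition. If the 45,000-cell tubes match the old size, concentration was responsible. If both low-volume conditions stay small, try a narrower tube or adjust the speed, though expect only a small effect, with faster rotation more likely to help than slower. Check the final volume too, as evaporation matters more at 150 µl in vented tubes.

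If that doesn't restore them, 90,000 cells in 300 µl is a sensible fallback that still saves 40% of the inhibitor. Whichever format you choose, compare treated cultures only with controls at the same volume and cell concentration.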